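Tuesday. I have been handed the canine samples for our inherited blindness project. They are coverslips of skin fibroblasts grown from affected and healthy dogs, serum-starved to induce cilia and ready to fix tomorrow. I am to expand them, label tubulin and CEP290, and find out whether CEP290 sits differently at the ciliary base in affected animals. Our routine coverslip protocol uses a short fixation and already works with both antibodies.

Dogs, blindness and expansion make me wonder about fixation time. If I were imaging retinal outer segments, I would give the eyecup 3 hours in 4% PFA and another 24 in 2%. A quick fix lets those structures break and balloon, probably because their stacked membranes are not held firmly enough.

But these are skin fibroblasts. They have primary cilia and no outer segments, so there is nothing here for the extra day to rescue. I also have no grounds to assume that cultured cells would tolerate it as well as retina does. I will use our routine coverslip protocol unchanged.

Tomorrow I will fix affected and healthy cells side by side, then take them through the same anchoring, gelation, denaturation and staining. I will measure each gel before and after expansion and divide my image distances by that ratio. With the files coded and the microscope settings held constant, I can measure CEP290 position relative to the end of the basal body, summarize it for each dog and compare the groups.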